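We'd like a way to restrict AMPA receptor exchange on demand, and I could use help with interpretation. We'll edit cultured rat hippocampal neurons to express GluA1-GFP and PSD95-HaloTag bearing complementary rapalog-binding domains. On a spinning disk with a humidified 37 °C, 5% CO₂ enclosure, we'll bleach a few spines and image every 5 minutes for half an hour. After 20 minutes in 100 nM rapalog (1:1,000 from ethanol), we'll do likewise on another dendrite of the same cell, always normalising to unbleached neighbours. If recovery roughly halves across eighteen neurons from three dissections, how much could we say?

Besides receiving rapalog, the second dendrite has spent about 50 minutes longer on the microscope, belongs to a previously bleached cell and is exposed to 0.1% ethanol. These differences would have to halve recovery to explain the result. Bleaching a few spines removes little of the cell's receptor pool, imaging every five minutes is gentle, and the enclosure maintains temperature, pH and osmolarity. Ethanol at roughly 17 mM is also unlikely to have so large an effect. A vehicle-only sequence would quantify any small contribution.

Normalisation corrects for imaging losses, but unbleached neighbours also receive rapalog and could brighten as they capture receptors. They would need to roughly double during the second recording to create the whole effect, which is unlikely and would be obvious in their raw intensities.

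The result would therefore support the conclusion that rapalog acutely restricts exchange of tagged GluA1-containing receptors at spines, roughly halving recovery over 30 minutes, as expected from tethering to PSD95. Unless the curves plateau, it would not distinguish slower exchange from a larger immobile fraction. Effects on untagged receptors or synaptic transmission would need separate measurements.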